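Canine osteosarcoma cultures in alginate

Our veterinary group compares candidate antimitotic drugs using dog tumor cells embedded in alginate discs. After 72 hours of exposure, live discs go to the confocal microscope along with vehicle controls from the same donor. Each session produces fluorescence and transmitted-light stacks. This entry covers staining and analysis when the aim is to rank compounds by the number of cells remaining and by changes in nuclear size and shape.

Images of these cultures come from cells whose division has been disturbed, so a body may contain one nucleus, several fragments, or no visible DNA. Counting nuclei misses some cells and counts others repeatedly, and a death stain may not reveal the omissions. Step 2 matters most.

1. Incubate discs in 2 µM calcein-AM and 4 µM ethidium homodimer-1 for 30 minutes, with 5 µg/mL Hoechst 33342 present for the last 8. Include transmitted light to catch dim bodies.
2. Outline cells from calcein without nuclear seeds, so that cells lacking Hoechst signal still count. Add ethidium-positive dead cells and flag bodies found only by transmitted light. Disable roundness filters, because affected cells may be elongated.
3. Enter one row per body. List inseparable clusters as colonies, with number and size, since their nuclei cannot give dependable counts.
4. Detect DNA separately and match pieces to enclosing bodies. Record fragment number, summed nuclear size, and intact, fragmented or undetectable status. Leave size and shape blank for undetectable nuclei, because nothing was measured.
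5. Base thresholds on background and depth-matched vehicle cells, because signal fades with depth. Inspect treated cells before setting debris limits, so small fragments survive.
6. Report each disc's total cells, fragmented fraction, and f, the share of all cells lacking a detectable nucleus. Always show f with nuclear measurements, which cover only 1 − f.
7. Validate every condition against blinded manual body counts. Expect vehicle f near zero, search whole stacks for missed nuclei, and image undyed treated discs to detect drug fluorescence.
8. Confirm absent nuclei with a second DNA dye or lamin staining after fixation, since quenching or altered dye transport can mimic absence. Do not read calcein signal as proof of proliferative capacity.

Evidence for lost staining rests on one compound at high concentration, so pilot each drug. If nearly every body has one nucleus under all treatments, ordinary nuclear segmentation suffices.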